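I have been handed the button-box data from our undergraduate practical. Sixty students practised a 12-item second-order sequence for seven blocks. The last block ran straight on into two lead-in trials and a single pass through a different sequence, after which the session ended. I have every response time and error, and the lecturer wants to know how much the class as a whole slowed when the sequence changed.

People begin adapting to a replacement sequence within two or three repetitions, and take similarly long to readjust afterwards. That would concern me if I were pooling a long transfer block or putting a return block into my baseline.

Here, though, the students saw the new sequence once and then stopped. There are no later repetitions to dilute the slowing and no return trials to inflate the baseline. I will use the ordinary score: each student's median correct response time on that pass minus their final training block median, averaged across the class with a confidence interval.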